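Who would blame the sugar? When DNA is introduced into Ilyonectria fungi stripped of their walls, sugar is there to keep the cells from bursting. Yet the usual sorbitol yields almost no transformants, while mannitol works. The reason is unknown, but the pattern travels: a concentrated ingredient that nobody varies can determine success.

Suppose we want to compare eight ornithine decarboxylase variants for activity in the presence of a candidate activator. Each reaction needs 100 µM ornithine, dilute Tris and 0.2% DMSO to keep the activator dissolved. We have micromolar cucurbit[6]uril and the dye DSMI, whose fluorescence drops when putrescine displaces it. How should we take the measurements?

Look for our equivalent of the sugar, something abundant, constant and assumed passive, because even its minor chemistry can outweigh that of scarce reagents. It is DMSO, at 28 mM. We can't claim a shared mechanism with the fungi, but we do know this one. DMSO competes with DSMI for cucurbit[6]uril. Put everything in one well and only about a fifth of the signal survives, so modest differences between variants could disappear.

The signal halves at around 0.056% DMSO, and equal solvent in the controls restores none of it. Because the activator needs its solvent, we should separate reaction from reading. Incubate without reporter, dilute timed aliquots fortyfold into it to reach 0.005%, and read promptly. You'll have at most 2.5 µM putrescine, so choose incubation times using standards with the same substrate and solvent.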